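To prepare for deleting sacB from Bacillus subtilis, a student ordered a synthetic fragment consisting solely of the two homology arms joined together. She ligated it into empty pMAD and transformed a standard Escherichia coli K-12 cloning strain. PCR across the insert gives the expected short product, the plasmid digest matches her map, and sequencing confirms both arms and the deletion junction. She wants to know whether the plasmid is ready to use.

What a junction proves depends on where the DNA came from. When pMAD integrates into and leaves the B. subtilis chromosome, the starting cell contains the target gene. Some clones can acquire a copy at another locus along the way. The final copy number is then the number at the native site plus the number elsewhere, and flanking PCR measures only the first term. Primers inside the deleted sequence are needed to detect the second.

Now trace this student's material. The insert was synthesized with the deletion already in it. Neither empty pMAD nor her cloning host carries sacB. Since the deleted sequence was never present, there was nothing to copy to another location, and the second term is zero.

Her only question is whether the intended insert sits correctly in the vector. The PCR, digest and sequence answer that, so she can accept the plasmid and proceed to transformation. A search for a surviving gene becomes relevant later, when she has B. subtilis clones that have undergone excision.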